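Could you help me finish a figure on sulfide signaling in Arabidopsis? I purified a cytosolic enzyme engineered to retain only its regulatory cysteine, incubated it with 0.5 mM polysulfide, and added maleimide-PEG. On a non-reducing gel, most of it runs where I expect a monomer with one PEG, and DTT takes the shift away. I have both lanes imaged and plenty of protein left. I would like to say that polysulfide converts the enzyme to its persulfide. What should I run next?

Most people would first add a copper-oxidized control and feel reassured when its dimer survives maleimide-PEG. That only shows that disulfides survive. A polysulfide bridge between subunits can break during labeling and leave DTT-removable PEG, so your enzyme could be entirely dimeric and still give those two lanes.

What you need is polysulfide-treated enzyme with no label. Repeat the treatment and split it into an unlabeled portion, a portion given 1–5 mM maleimide-PEG, and a portion given the label and then excess DTT. Run them together, unboiled, on non-reducing SDS-PAGE. In the unlabeled lane, divide dimer intensity by dimer plus monomer intensity.

If that fraction is near zero, you can claim a persulfide or longer chain. If it is substantial and labeling turns the dimer into shifted monomer, describe that share as probably sulfur-bridged.

Then measure intact masses with and without iodoacetamide. A trapped persulfide adds 89 Da, but inspect the dimer range too, since MALDI can show monomers for dimeric samples. Evidence for this cleavage is narrow, and your unlabeled lane will show whether it matters here.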